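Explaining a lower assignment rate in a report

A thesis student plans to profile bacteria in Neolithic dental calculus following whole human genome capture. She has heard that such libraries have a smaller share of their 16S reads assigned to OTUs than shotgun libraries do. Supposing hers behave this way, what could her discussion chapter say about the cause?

She can state the effect firmly, but its cause is unknown. The capture workflow roughly halves the assigned fraction in calculus, while the proportion of reads aligning to 16S does not fall and overall phylum profiles remain similar.

The effect belongs to the workflow as a whole. Bait hybridization comes with extra PCR cycles and separate pooling, so a comparison before and after capture cannot single out the baits. Permissive alignment might count enriched human ribosomal sequences as 16S, with stricter OTU picking then rejecting them. The extra amplification or a batch effect might instead produce unassignable reads. She should offer these as possibilities.

Nor does a lower rate prove that bacterial reads were lost. To find out, she should process paired captured and uncaptured libraries identically at equal read counts, and compare unique assigned reads per million sequenced, with duplicates in the denominator. A steady yield indicates an inflated 16S count, whereas a falling yield justifies trying deeper sequencing. Her chapter should attribute the drop to the workflow and report that yield alongside the rate.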